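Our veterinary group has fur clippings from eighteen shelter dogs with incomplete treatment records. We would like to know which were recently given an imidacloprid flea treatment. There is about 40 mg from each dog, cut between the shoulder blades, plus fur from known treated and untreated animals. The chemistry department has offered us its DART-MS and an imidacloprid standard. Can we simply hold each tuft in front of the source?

Put each tuft inside filter paper first. Bare fur can singe and release fibres into the inlet, where one dog's residue could make the next appear treated. Paper keeps the fibres in place while vaporised compounds escape.

Using gloves, fold a 7 cm cellulose disc in half twice, push 5 mg of fur into the cone's tip, and clamp it closed. Mount that tip on the gas axis at a fixed height, with the holder outside the flow and the source 3 cm from the inlet. Try positive mode, helium at 3 L/min, 350 °C, a 50 V grid and 30 seconds.

These are general hair settings, unproven for this compound. Tune height and temperature on triplicates of your treated control until the ion matching the standard stays above a signal-to-noise ratio of 3, without exceeding 400 °C or a minute. Include the untreated fur, run empty cones at each setting and after strong responses, and look for stray hairs at the interface.

Faint residues may be missed, so use extraction and LC-MS/MS before concluding that a dog was untreated.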